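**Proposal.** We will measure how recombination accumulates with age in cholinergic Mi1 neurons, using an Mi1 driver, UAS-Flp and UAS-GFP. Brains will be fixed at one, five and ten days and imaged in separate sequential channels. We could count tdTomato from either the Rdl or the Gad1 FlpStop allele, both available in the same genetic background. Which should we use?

**Review.** Green bleeding into red is unlikely to matter with sequential imaging. My concern is that the reporters occupy different genes, so each must clear a local hurdle after recombination. Any added hurdle lets true positives go uncounted. T cells, similarly, can recognise normal tissue without making the cytokine used to detect recognition, probably because making it takes stronger stimulation.

Here the hurdle is expression from the host locus. With Gad1 you would see no red Mi1 cells and might conclude that Flp never acts.

Use Rdl. Both genes concern GABA, but Rdl encodes a receptor that cholinergic cells can express, whereas Gad1 makes the transmitter. The Rdl allele labels most Mi1 cells and the Gad1 allele none, probably through silencing of the locus. Report red over green per brain as a lower bound, and judge the Gad1 stock only after crossing it to nSyb-GAL4 with UAS-Flp.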